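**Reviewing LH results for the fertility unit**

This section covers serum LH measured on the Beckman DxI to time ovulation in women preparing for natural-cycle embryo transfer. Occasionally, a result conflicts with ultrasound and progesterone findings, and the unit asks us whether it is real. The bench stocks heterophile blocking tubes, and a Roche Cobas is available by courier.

1. Send untreated serum for Cobas testing first. Simply blocking and repeating on the DxI can create a false LH increase that resembles a surge.
2. If you use the tubes, test blocked and unblocked portions on both systems. Roche is largely unaffected by the tube artifact and provides the comparison.
3. Process several interference-free controls too. Most sera show little effect, so one control can miss the minority that rise 2- to 40-fold. The rate in adult women is not established, so keep a local tally.
4. Divide each blocked result by its unblocked partner. Flag changes exceeding 2.8 times the replicate coefficient of variation, because smaller ones may be noise.
5. Never release a DxI-only increase as corrected LH. It probably comes from the tube and could mistime the transfer.
6. Treat a decrease into agreement with the Cobas as support for interference. Allow for the normal difference between platforms, estimated from untreated pairs.
7. Follow up unexplained disagreement between untreated results with the manufacturer, because blocking may miss interference directed at goat antibodies or alkaline phosphatase.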